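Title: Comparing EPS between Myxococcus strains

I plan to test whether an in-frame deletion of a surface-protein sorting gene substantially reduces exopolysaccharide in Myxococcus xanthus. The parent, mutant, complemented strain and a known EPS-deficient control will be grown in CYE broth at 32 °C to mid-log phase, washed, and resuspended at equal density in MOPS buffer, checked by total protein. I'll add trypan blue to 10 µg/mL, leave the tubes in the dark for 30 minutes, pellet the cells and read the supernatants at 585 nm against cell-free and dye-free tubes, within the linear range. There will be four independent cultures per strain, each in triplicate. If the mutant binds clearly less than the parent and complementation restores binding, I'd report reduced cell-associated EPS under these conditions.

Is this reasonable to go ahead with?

Since this assay measures dye removed from solution, the balance between dye and binding sites is the main thing to check. Trypan blue at 10 µg/mL is roughly 10 µM and should give an absorbance of about 0.6 in a 1 cm cuvette. If the parent removes, say, a third, the signal is about 0.2 units, and halving its binding shifts the reading by 0.1. That is comfortably measurable.

Very dense suspensions could remove nearly all the dye and make different EPS levels look alike, while very thin ones would bind too little to compare. Both problems would shrink a difference rather than create one, and both would be evident from the parent, the EPS-deficient strain and the cell-free tubes. Thirty minutes should be ample for a small dye to reach surface material, even in modest clumps.

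Clumping could distort density matching, because EPS-rich Myxococcus aggregates and a deficient mutant may not, but your protein check covers that. Deficient cells may also pellet less tightly, leaving turbidity that mimics unbound dye. The dye-free tubes reveal that contribution, along with any pigment. A sorting defect might weaken the envelope and admit trypan blue, but this would increase uptake and work against the reduction you are looking for.

The mutant could also make normal amounts of polysaccharide and shed it into the broth or washes. That would undermine a claim about synthesis, but your wording of cell-associated EPS already allows for it. Likewise, specifying these conditions avoids implying the same behaviour on agar. The deficient control shows how much binding is unrelated to EPS, and the in-frame deletion with complementation makes polarity or a second mutation an unlikely explanation.

I am fairly confident that none of these risks would produce a misleading positive result, so go ahead as planned. Clearly lower binding in the mutant, restored by complementation, would support reporting reduced cell-associated EPS under these conditions.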